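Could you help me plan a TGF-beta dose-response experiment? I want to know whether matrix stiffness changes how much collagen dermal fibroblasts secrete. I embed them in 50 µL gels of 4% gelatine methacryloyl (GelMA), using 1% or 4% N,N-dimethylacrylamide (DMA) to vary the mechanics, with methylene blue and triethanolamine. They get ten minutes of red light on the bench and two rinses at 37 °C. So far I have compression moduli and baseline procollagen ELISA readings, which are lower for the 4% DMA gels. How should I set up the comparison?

Your groups differ fourfold in DMA, a toxic monomer, and they meet it while warm. Most of it can still be free after ten minutes of light, so lower procollagen could simply mean fewer surviving cells. Warm processing can kill half or more, and rinsing promptly at 37 °C leaves cells exposed while the monomer diffuses out. Cold greatly reduces the harm, so fix this before dosing.

1. Redesign both formulations with about 2% DMA or less. Put the lamp in a 4 °C enclosure, and chill the moulds and medium.
2. Dissolve the GelMA warm. Use cell-free ink to find the lowest temperature at which you can still pipette it.
3. Harvest fibroblasts just before each batch, mix them into the cooled ink and cast promptly. Give every batch the same chilling time.
4. Cure at 4 °C, starting with ten minutes at 625 nm and about 44 mW/cm². Cold slows crosslinking and also sets gelatine physically, so check that a blank gel survives an hour at 37 °C.
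5. Wash twice at 4 °C for ten minutes, with about 3 mL of medium per gel. Replace the medium again, and only then incubate.
6. Remeasure your moduli. Chilling before curing stiffens some GelMA gels, so you need to confirm that the groups still differ as intended.
7. Stain for viability on days 0, 1 and 7, alongside bench-cured controls whose stiffness you also measure. A moderate dip on day one can be followed by recovery and spreading. The evidence for cold protection is narrow, and the contribution of cold washing alone is untested, so this check matters.

Once both formulations support similarly healthy, spreading cells, apply your TGF-beta series with a vehicle control for each. Normalise procollagen to viable cell number, and compare the curves across independently prepared batches.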